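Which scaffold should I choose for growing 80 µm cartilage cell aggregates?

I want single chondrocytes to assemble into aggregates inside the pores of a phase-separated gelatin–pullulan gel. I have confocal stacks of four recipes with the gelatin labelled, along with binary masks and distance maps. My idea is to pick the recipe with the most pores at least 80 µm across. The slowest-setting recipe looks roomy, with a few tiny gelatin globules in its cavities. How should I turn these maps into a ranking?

A ranking taken straight from those maps could reject your roomiest recipe. The maps give distance to any gelatin, including globules trapped during coarsening. For a central globule, the inscribed diameter is (pore diameter − globule diameter)/2. By that geometry, a 130 µm cavity with a 6 µm globule scores 62 µm and fails your cutoff, even with a flawless mask.

For all four recipes, label the gelatin components in 3D, so that struts stay attached to the network. Check border components visually. In copied masks, turn fully enclosed islands into pore space. Recompute the calibrated maps, take twice the maximum distance in each pore, and rank by qualifying pores per imaged volume. Make sure the stacks are deep enough to contain whole pores.

The support for this step is mainly geometric, so confirm it with hand measurements between walls in recipes with and without globules.

Also check whether the globules move or wash out. If they are anchored and would obstruct an aggregate, the uncorrected clearance is the number you need.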